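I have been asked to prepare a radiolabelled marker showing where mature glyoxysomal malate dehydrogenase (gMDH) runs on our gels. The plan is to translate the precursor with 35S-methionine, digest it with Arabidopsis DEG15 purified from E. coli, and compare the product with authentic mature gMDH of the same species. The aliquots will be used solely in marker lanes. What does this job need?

This pairing of enzyme and substrate makes me pause. The precursor can reportedly be cut at its normal site by a protease unrelated to DEG15, so its maturation in vitro would not show that our preparation specifically processes PTS2 presequences. If I wanted to say that, I would need thiolase and citrate synthase precursors too, and evidence that they were cleavable before reading anything into a negative.

But these aliquots are going into marker lanes. All I need is a band in the right position, and the authentic protein checks that directly. The marker is equally useful whichever activity produces it, so extra substrates would not change any decision.

I will start with a small digest and run it beside undigested precursor and the authentic protein on one gel. After transfer, I can detect the authentic protein with antibody and align it with the autoradiograph of the same membrane. Leftover precursor is harmless as long as the bands resolve.

If the product comigrates with the standard, I will scale up, heat the digest in SDS sample buffer and freeze the aliquots.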